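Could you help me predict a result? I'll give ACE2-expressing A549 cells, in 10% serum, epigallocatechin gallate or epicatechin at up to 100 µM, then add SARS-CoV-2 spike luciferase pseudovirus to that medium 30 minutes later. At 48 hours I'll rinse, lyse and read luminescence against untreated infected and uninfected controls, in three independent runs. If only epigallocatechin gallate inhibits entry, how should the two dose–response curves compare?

Your luminescence will measure how much active luciferase remains in the attached cells, which depends on both successful entry and the number of healthy cells expressing the reporter. Cell damage could therefore resemble inhibition. Epigallocatechin gallate (EGCG) oxidises and generates peroxide more readily than epicatechin, so even without an entry effect, it could produce a selective dip at the highest doses.

To upset your prediction, however, toxicity would need to remove a large share of the signal at the doses where entry is inhibited, or affect the epicatechin wells substantially too. A549 cells have strong antioxidant defences, and 10% serum binds catechins and moderates their toxicity. Some reduced growth with EGCG at roughly 50 to 100 µM is plausible, but extensive loss at lower doses is unlikely, and epicatechin should be well tolerated throughout. Any such effect would mostly deepen the bottom of the EGCG curve.

Direct interference with luciferase could also lower the signal, but two days of catechin breakdown followed by rinsing and dilution should leave too little in the reaction to matter much.

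You should therefore see the EGCG curve fall with increasing dose while epicatechin stays near 100% of the untreated infected control. EGCG will approach the uninfected background if it is potent enough within your range, while epicatechin should give no measurable IC50 up to 100 µM. Your premise does not fix the EGCG midpoint, which will depend partly on serum binding. A parallel 48-hour viability plate would show how much of the decline at the top doses you can credit to antiviral activity, but the expected comparison remains a descending EGCG curve against an essentially flat epicatechin curve.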